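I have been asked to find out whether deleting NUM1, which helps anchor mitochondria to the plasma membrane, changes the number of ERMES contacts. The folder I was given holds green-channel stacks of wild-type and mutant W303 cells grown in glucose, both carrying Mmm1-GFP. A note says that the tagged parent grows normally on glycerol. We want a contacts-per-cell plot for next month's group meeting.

The natural first move is to run a spot finder and plot the totals. But I could only label that axis "Mmm1 foci". With a C-terminal tag, this ER protein forms clusters away from mitochondria, without its partners, in about a quarter of cells. Glycerol growth does not exclude them, nor would a sensible mean. I also have no idea whether the deletion changes their frequency.

I will therefore tag endogenous Mdm12 at its C terminus in both strains, add a red matrix marker and take whole-cell stacks every 0.25 µm. A focus will count if it overlaps or borders a mitochondrion in a single slice. Should I have to reuse the Mmm1 strains, they will need the same marker and test, and I will record the percentages of discarded foci and affected cells for each genotype.

I expect five or six foci in the wild type and about half that without anchoring. Before writing "tether loss", I will look at network shape, focus brightness and an Mdm12 blot. Brighter foci with unchanged abundance would suggest redistribution.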